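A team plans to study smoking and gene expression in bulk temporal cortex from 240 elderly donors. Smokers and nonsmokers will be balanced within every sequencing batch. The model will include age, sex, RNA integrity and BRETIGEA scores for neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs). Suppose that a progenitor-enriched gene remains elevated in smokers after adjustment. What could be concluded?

Model answer. Batch confounding is the obvious concern, but the balanced design deals with it.

The weaker link is treating adjustment for a proxy as adjustment for the thing itself. An algorithm will combine even unrelated measurements into an index, and controlling for that index can leave the intended confounder largely untouched.

Here the doubtful proxy is the OPC score. The gene is associated with smoking, but calling it upregulated within cells could be mistaken, since smokers might simply have more progenitors.

For reasons not understood, BRETIGEA's OPC markers barely covary in aged cortex (median correlation near 0.1, versus 0.4–0.8 for other types), and different selections give different estimates. The team should confirm this using pairwise correlations among each type's top 100 markers, and agreement across 100 random draws of 50 from the top 500 (25 from 250 for OPCs). Unless OPCs do unexpectedly well, it should adjust for the remaining five types and state that progenitor abundance is uncontrolled.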